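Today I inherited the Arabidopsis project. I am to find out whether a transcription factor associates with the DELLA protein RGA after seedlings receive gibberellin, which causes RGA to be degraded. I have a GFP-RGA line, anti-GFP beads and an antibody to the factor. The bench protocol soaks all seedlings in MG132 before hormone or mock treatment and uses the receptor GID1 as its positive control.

A quick run could wrongly declare "no binding" on the strength of handsome RGA and GID1 bands. Blocking the proteasome can loosen one partner while enriching another, as with UBIAD1 and Insig-1 on human HMG CoA reductase. That evidence is slight and may not extend to plants, so I'll check. I'll choose an early harvest from a time course without MG132, use more seedlings, and compare mock with hormone by background-subtracted partner signal per precipitated RGA. Any negative from drug-soaked seedlings gets repeated with and without MG132 together.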